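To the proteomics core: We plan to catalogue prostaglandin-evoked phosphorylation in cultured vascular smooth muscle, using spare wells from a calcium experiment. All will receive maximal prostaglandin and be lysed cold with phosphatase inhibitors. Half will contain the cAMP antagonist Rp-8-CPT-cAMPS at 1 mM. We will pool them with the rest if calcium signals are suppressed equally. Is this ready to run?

Spare samples usually raise fears of phosphate loss during handling, but your lysis conditions address that.

My concern is that one strongly driven outcome will certify everything upstream. An outcome needing little activity stays at its ceiling while much of that activity disappears. Similarly, a weakened bacterium can kill injected insects as efficiently as its parent, probably because it still overwhelms their defences.

Calcium suppression probably needs only a small, saturated pool of protein kinase A (PKA), whereas your lysate combines all pools. The wells could pass your test and still dilute the sites you want.

Reserve belongs to each readout separately. Expect this antagonist, which abolishes phosphorylation evoked by 8-Br-cAMP, to partly reduce prostaglandin-evoked phosphorylation despite unchanged maximal calcium suppression. Please keep the groups separate, compare them with unstimulated cells on a PKA-substrate blot, and submit only antagonist-free wells for the catalogue.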